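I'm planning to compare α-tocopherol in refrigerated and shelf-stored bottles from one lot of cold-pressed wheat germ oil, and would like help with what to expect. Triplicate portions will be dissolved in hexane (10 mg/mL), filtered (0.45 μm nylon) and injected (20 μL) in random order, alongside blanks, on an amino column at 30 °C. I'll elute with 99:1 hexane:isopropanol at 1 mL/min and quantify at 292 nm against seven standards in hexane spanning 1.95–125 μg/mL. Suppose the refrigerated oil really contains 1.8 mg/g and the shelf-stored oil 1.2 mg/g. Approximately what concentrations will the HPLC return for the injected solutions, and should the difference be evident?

At 10 mg/mL, each millilitre contains 0.010 g of oil, so 1.8 and 1.2 mg/g correspond to 18 and 12 μg/mL. Both sit comfortably within your calibration range, and the 360 and 240 ng injected are ample for UV detection.

Calibration against pure standards would mislead if preparation lost tocopherol or something else in the oil added to its peak. Here the oil simply dissolves in hexane, with no saponification, extraction or evaporation in which to lose much, and nylon should retain little. Any small proportional loss would also affect both oils alike. Triglycerides absorb very weakly at 292 nm and elute early, while the amino column separates α-tocopherol from β-tocopherol, the other major form in wheat germ oil. To erase the difference, an oxidation product in the shelf-stored oil would have to coelute and contribute half as much signal as its α-tocopherol does, which is implausible when the main lipid oxidation products absorb near 234 and 270 nm. Your hexane standards are therefore suitable.

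Replicate preparations should agree to within a few percent, or roughly 0.5 μg/mL, against a gap of 6 μg/mL. Expect about 18 μg/mL for the refrigerated oil and 12 μg/mL for the shelf-stored oil, with the one-third lower content clearly evident.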